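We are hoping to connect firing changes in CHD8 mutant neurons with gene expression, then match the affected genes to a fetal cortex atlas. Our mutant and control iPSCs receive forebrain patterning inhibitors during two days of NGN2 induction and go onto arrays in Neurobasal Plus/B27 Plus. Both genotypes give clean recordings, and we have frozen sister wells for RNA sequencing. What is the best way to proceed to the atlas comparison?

Sequencing those wells now could pass off effects in posteriorly shifted neurons as cortical biology. Plus at replating redirects young NGN2 cells without silencing them, and patterning during induction may not have established forebrain identity at all. Test your frozen material for FOXG1, TBR1 and HOXA1 first. For the definitive batch, complete six days of BMP, MEK and WNT inhibition before doxycycline. Then replate into standard Neurobasal with retinoid-free B27, moving to Plus one week later. Proceed to the atlas once both genotypes show strong FOXG1 and TBR1 with little HOXA1.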